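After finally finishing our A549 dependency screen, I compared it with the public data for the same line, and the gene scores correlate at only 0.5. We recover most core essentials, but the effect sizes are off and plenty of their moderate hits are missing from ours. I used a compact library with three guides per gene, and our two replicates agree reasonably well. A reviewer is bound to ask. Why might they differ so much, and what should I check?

A correlation of 0.5 isn't alarming between different libraries, especially across all genes, where most scores are noise around zero. Recovering core essentials while missing moderate hits most likely means your screen has less sensitivity. I'd check these in order:

- Scoring may differ. DepMap's Chronos scores are scaled and copy-number corrected, unlike raw fold changes. Process both raw count sets identically, scaling nonessentials to 0 and essentials to -1.
- Selection may have been weaker, through fewer doublings or incomplete editing. DepMap's Avana screens ran about 21 days. If your essentials deplete less before scaling, suspect this. Depletion can lag or plateau, so if doublings differed and scaled scores still disagree, plot yours against theirs and judge genes by their departure from a smooth curve. Next time, confirm Cas9 activity with a reporter and allow at least 14 doublings.
- With three guides, one poor guide can hide a moderate hit. If missed genes show one depleted guide and two flat ones, retest with additional guides.
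- Medium or cell stock may differ. Suspect this if the misses cluster in pathways, particularly metabolic ones, and compare media and confirm identity by STR.

For the reviewer, report replicate agreement, precision-recall for reference essentials, and correlation among genes depleted in either screen. Check whether the missing hits still trend negative in yours, which would support lower sensitivity. Comparing Broad and Sanger A549 data, if both are available, gives a useful between-lab benchmark. Validate any discordant gene central to your conclusions with two fresh guides in a competition assay.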